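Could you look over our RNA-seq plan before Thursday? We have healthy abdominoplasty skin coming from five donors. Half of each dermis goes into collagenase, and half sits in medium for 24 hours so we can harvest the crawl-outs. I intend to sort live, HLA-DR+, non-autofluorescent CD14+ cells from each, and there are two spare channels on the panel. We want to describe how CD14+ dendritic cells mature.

Give one spare channel to CD1c and collect only CD14+CD1c+ cells for both arms, counting dim positives. Your CD14+ crawl-outs will be nearly all this subset, whereas your collagenase sample also holds CD1c− macrophages that don't leave the dermis. With your current gate, their genes would seem to switch off and dendritic genes to switch on, even without any maturation.

Other groups have had mixed results, so test this on your first donor. Digest the tissue after harvesting, and confirm that CD14+CD1c− cells are still inside and rare among crawl-outs.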